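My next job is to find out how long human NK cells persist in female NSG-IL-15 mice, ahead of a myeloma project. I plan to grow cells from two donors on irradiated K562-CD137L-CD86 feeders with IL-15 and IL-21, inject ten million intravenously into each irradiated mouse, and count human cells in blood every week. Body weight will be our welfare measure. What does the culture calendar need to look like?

My instinct is to feed cytokines right up to harvest. In irradiated female NOG-IL-15 mice, though, cells handled that way cause a temporary weight drop one to two days after injection, and some donors make it severe. Washing the cells and resting them without cytokines prevents that drop, with no cost to numbers in blood or spleen.

My strain has much less IL-15, so I can't assume that either the protection or the engraftment carries over. Labs also get differing results. Resting is my starting point, then, and it needs a pilot.

Two days before harvest, I'll split one culture, wash both halves and put cytokines back into only one. Each half goes into its own mice at ten million viable cells apiece, with a third group receiving irradiation alone. I'll weigh daily and follow blood counts, since persistence is the whole purpose.

Unless resting fails that pilot, both donors get the same schedule: irradiate the mice four days before transfer, wash the cells two days before, and add no cytokines afterwards, not even IL-15.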